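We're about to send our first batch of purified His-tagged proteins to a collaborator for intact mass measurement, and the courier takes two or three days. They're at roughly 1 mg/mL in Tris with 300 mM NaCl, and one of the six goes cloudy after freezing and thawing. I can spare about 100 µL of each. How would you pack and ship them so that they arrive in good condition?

I'd send the five that tolerate freezing on dry ice, and the sixth unfrozen in a separate box with cold packs. The cloudiness is probably aggregation, so use material that has never been frozen. If you already know that all six keep for a week in the fridge, one chilled box is simpler and just as good.

Leave them in their present buffer, since removing salt may make them precipitate. Tris and NaCl do interfere with MS, but desalting just before measurement is routine, so simply confirm that your collaborator will do it. Your 100 µL is plenty, as a run usually needs a few micrograms at most.

Spin each for ten minutes at top speed in the cold, then split the supernatant into two 50 µL aliquots in small, low-binding tubes with secure caps. Snap-freeze the five, bag the tubes inside a rigid container, and bury that in 8 to 10 kg of dry ice in a thick polystyrene box. The box must vent and carry UN1845 and Class 9 labels. Ask the recipient to loosen the caps briefly before thawing, because trapped carbon dioxide can acidify samples.

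For the sixth, use an insulated shipper rated for 2 to 8 °C for at least 72 hours, with padding so the tubes can't freeze against the packs. Keep a little in your fridge for comparison. If it won't survive several days cold, test snap-freezing with 10% glycerol, which desalting will remove, and send it frozen if it thaws clear.

Ship on a Monday and email the tracking number, buffer composition, concentrations and full sequences including tags. Mention any detergent or expected disulfides. If they were made in E. coli, warn them that loss of the initial methionine (131 Da) and gluconoylation of an N-terminal tag (an extra 178 Da) are common.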